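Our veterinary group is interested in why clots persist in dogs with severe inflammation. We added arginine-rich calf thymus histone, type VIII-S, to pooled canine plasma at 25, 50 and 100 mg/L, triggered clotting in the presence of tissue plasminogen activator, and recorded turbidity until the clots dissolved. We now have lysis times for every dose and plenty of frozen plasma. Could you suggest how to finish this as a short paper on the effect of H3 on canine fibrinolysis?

Repeat the series with recombinant or individually purified H3, and base your H3 conclusions on those wells. Although type VIII-S has traditionally been called H3, "arginine-rich" describes only its amino acid content. H4 fits that description too, and the core histones purify together. Expect your powder to be mainly H4 and H2 variants, any of which might alter lysis.

Keep the existing curves, but label them as mixed core histones in mg/L and give the lot number. To describe that lot, submit a tryptic digest for LC-MS/MS, with variants pooled by family and shared peptides counted once. Add a quantitative immunoblot against purified histone standards, since the short peptides that trypsin makes from H3 are easily undercounted. The expectation of little H3 rests on one laboratory's evidence, so your measurements take priority.

For the new experiment, run buffer, the mixture and pure H3 in the same plasma pool. Matching your original mass doses gives about 1.6, 3.3 and 6.5 µM pure H3. Even if the two preparations give similar traces, that will not establish that they contain the same protein.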